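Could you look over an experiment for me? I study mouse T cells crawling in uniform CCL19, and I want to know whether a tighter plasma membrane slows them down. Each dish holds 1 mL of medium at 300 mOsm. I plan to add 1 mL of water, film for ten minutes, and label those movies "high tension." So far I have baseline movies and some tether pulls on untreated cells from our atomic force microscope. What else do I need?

You first need to find a dilution that actually raises tension. Cells can compensate for a moderate shock. Stimulated neutrophil-like HL-60 cells can keep both their tether force and their polarity at half their normal osmolarity, whereas at a quarter, tension rises and polarity collapses. Your "high tension" movies could therefore show cells at ordinary tension.

1. Prepare a dose series. The water to add is V(C₀/C − 1), where V is the starting volume, C₀ the starting osmolarity and C the target. Adding 1, 2 or 3 mL gives you 150, 100 or 75 mOsm. Include CCL19 so that its concentration stays fixed.
2. Film each dose. Surviving leading edges suggest that the cells are still compensating.
3. Pull tethers from the same cells before dilution and about five minutes afterward. Touch with a concanavalin A-coated cantilever at 100 pN for 5–10 seconds, retract 10 µm, and hold. The step at breakage is the static force, F.
4. Discard traces with several steps, which mean several tethers. Discard tethers lasting over 15 seconds, because actin grows into them.
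5. Calculate apparent tension as T = F²/(8π²B), assuming a constant bending rigidity B of about 2.7 × 10⁻¹⁹ J.
6. Record your migration movies at the mildest dose that reproducibly raises force within cells.
7. Confirm any slowing without dilution, since severe shocks have other effects. Try a 40% radial substrate stretch, with cells plated on a pre-stretched substrate as the control.

Loss of membrane WAVE2 and increased Akt S473 phosphorylation would be supporting signs, if T cells respond as HL-60 cells do.

The evidence for buffering at half strength is thin, does not exclude small or brief increases, and is mixed across labs. Let your own paired pulls set the dose, and repeat them earlier if you intend to analyze the first minutes of each movie.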